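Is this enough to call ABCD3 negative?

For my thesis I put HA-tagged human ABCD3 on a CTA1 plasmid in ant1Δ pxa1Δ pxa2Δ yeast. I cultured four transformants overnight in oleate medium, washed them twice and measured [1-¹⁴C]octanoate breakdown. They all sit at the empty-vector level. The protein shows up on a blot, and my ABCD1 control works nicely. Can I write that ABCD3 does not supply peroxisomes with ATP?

Not yet, because an active ABCD3 is expected to look like this after oleate culture. The yeast make oleoyl-CoA, which ABCD3 readily accepts and which seems to crowd out ATP. The masking survives washing. Your control misses the problem because ABCD1 favours longer chains.

Repeat the experiment with ethanol-grown cells. After at least 24 hours in selective 0.5% glucose medium, move all strains into buffered 2% ethanol medium overnight at 28°C. Add no fatty acids, and make sure the recipe has no Tween 80, another source of oleate. Your plasmid will still express, and the weaker peroxisome induction is sufficient. Run the same assay against vector cells from that same medium.

Include a second set with oleate added. A gain on ethanol that shrinks with oleate would fit competition, although that mechanism has not been demonstrated with purified transporter.

Word a positive cautiously as well. The case for ABCD3 rests on oxidation alone, which also depends on CoA, so follow up with peroxisome-targeted ATeam before claiming ATP delivery.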